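A hearing researcher would expect the most strongly driven cochlear cells to give the largest electrical signal. Yet near a tone's peak, neighbouring hair cells produce currents that are out of step and largely cancel at the electrode.

A biochemist likewise expects a drug that reduces phosphorylation to fade a band on a blot. But if the antibody binds both doubly and singly phosphorylated protein, turning one into the other may leave the band unchanged. Both detectors add up opposing contributions.

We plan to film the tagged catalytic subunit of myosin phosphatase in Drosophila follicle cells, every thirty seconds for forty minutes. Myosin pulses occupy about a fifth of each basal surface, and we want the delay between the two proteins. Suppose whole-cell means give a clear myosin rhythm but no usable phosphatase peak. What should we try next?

Start by asking what this mean adds together.

| Case | Combined readout | One contribution | Its opposite |
|---|---|---|---|
| Cochlea | Electrode signal | Current in one phase | Current in opposite phase |
| Blot | Band intensity | Single form rises | Double form falls |
| Follicle cell | Basal mean | Patch brightens | Surroundings dim |

The last row is a known property of this phosphatase: it relocates toward myosin while its basal total hardly varies. A flat mean would wrongly suggest that there is no delay to measure. Trimming the edges is insufficient, since in an idealized cell a mask covering 70% keeps only about a tenth of the amplitude.

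Reanalyse the same movies with a small square, placed within the half-maximum contour of the time-averaged medial myosin patch and fixed relative to the cell. Correct bleaching, plot local and whole-cell traces together, and cross-correlate the two local channels. Expect the phosphatase to trail by roughly one minute.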